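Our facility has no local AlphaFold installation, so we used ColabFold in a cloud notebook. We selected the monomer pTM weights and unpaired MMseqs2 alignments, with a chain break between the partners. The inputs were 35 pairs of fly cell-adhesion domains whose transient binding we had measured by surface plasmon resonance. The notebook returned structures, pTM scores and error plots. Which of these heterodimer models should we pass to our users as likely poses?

Your notebook still runs monomer-trained AlphaFold2, so expect interface energy to distinguish near-native poses better than its confidence outputs do. Calculating interface pLDDT adds little over pTM, and only for high-accuracy models does it come close to energy. Download the structures and remove clashes with FastRelax, keeping backbone and side-chain coordinate constraints at full strength throughout. Score them in InterfaceAnalyzer with REF15, and pass on those with strongly negative cross-interface energy, including any with middling confidence. Labs disagree about the benefit, so first put some solved adhesion complexes through the same pipeline.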